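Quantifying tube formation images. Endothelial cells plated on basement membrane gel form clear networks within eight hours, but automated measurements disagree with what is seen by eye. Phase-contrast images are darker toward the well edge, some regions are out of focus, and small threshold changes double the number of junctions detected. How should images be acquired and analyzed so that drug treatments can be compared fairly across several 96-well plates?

Fix acquisition first, because shading and blur make thresholds unstable. Use angiogenesis plates that minimize the meniscus, with 10 µL gel per well. At a fixed time, around eight hours, stain with 2 µM calcein AM for 30 minutes and image the well center at 4×, projecting a short z-stack with constant exposure.

Apply flat-field correction, segment, skeletonize, prune short spurs and merge nearby junctions. Fiji's Angiogenesis Analyzer is a reasonable starting point, and ilastik can help segment existing phase images. Check overlays on blinded images, then lock the settings. Report total length and mesh area, which are steadier than junction counts.

Randomize treatments, avoid outer wells, and include vehicle and an inhibitor such as suramin on every plate. Normalize to each plate's vehicle, using triplicate wells in three independent experiments.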